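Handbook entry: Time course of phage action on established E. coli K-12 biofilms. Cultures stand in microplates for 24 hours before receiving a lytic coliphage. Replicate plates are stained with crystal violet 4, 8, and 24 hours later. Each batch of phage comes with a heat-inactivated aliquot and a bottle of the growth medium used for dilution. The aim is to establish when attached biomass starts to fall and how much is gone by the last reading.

A phage stock can lose its infectivity to heat and still make bacteria build more biofilm. Measured against such wells, removal looks too large and a real increase can disappear.

1. On every plate, give separate wells 10 µL of live stock (P), equally diluted heated stock (H), or growth medium (U). Biomass changes with age, so each harvest needs its own reference.

2. Record OD600 just before staining, so that you can compare suspended growth with attached material.

3. At each time, plot 100 × (P − U) / U from that experiment's blank-corrected means. Read the onset and extent of removal from this curve, because a rise in H cannot distort it.

4. Plot 100 × (H − U) / U alongside it, since heated stock is a treatment too.

5. Verify whether H/U stays near one throughout. Labs have had mixed outcomes, and neither the size nor the direction of any effect is assured for K-12. A climbing ratio would make a heated baseline suggest progressive removal even from an ineffective phage.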